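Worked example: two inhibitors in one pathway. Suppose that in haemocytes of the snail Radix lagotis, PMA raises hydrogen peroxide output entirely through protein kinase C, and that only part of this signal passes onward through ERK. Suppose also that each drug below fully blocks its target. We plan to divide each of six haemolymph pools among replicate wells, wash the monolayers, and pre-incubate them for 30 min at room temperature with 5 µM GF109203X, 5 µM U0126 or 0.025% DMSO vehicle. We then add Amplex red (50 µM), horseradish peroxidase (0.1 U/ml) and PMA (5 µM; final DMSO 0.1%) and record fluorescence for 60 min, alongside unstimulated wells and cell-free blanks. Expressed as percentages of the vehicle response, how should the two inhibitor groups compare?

The cells spend 30 minutes in DMSO before they meet PMA, and DMSO can affect membranes and oxidant production at high enough concentrations. Could the solvent distort the comparison? Here it is only 0.025%, roughly 3.5 mM, rising to 0.1% during the assay, and both levels are ordinarily well tolerated. More importantly, the vehicle wells receive the same exposure as the inhibitor wells, so any small solvent effect is already included in the response defined as 100%. It will not change the ranking.

The answer therefore follows from where each drug acts. GF109203X blocks protein kinase C, through which the entire PMA signal passes, so hydrogen peroxide output should fall to about the unstimulated level. U0126 blocks MEK, the kinase that activates ERK. It removes only the ERK-dependent share, leaving the other routes downstream of protein kinase C working.

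For each pool, subtract the cell-free blank and find the rate of fluorescence increase. Then subtract the unstimulated rate and divide by the similarly corrected vehicle rate, treating the six pools as the independent replicates.

On this scale, **the GF109203X group should be near 0%, and the U0126 group should lie between that and 100%**. If ERK carried 40% of the response, for example, U0126 would leave about 60%. Without subtraction of basal output, both percentages would be higher, but their order would be the same.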